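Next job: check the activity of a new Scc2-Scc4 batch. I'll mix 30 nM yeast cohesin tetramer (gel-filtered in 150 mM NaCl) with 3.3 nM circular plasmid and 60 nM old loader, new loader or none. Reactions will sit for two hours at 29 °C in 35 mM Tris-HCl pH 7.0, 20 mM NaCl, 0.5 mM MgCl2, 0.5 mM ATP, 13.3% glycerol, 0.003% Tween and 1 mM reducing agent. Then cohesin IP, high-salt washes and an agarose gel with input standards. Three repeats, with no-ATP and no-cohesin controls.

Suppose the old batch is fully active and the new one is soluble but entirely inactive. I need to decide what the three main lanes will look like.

Let's start with what reaches the gel: plasmid that stays with cohesin through the high-salt washes. Cohesin can capture some DNA by itself, and Scc2-Scc4 stimulates that reaction, so we shouldn't expect an empty lane without loader.

Could 20 mM NaCl make cohesin aggregate or fall apart? To spoil our comparison, it would have to disable most of the complexes or trap enough DNA to swamp the stimulation. We have only 30 nM gel-filtered protein, with glycerol and detergent, and the subunit interfaces do not need physiological salt to hold. Low salt also favours the DNA contacts that start loading. Serious damage is therefore unlikely, and nonspecific trapping would show up in our no-ATP control.

Could dead loader carry DNA down by sticking to it? That binding is largely electrostatic, so the high-salt washes should remove it.

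We should therefore see a clearly strongest plasmid band with the old batch, plausibly several times the background and still only a fraction of the input. The new batch and no-loader lanes should show similar faint bands from loader-independent capture. The no-cohesin control should be essentially blank, and the no-ATP control low. We judge the new batch by its increase over the no-loader lane, which here should be nil.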